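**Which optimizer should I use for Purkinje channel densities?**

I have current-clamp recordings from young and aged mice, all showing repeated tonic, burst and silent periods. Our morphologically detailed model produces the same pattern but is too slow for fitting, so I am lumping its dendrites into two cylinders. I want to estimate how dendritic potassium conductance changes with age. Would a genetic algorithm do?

That pattern arises from somatic and dendritic spike generators working at a distance. Lumping shortens the distance and can erase tonic firing, so any optimizer might distort potassium conductance to compensate. First join the soma to your cylinders through one long, thin compartment containing dendritic channels. Extra load is no substitute. Keeping your axial resistivity, adjust its length and redo the area scaling until every mode returns. Go longer if tonic firing is missing, and try either way if bursts are. This fix is lightly tested, so run your genetic algorithm, then verify its fits in the detailed model.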